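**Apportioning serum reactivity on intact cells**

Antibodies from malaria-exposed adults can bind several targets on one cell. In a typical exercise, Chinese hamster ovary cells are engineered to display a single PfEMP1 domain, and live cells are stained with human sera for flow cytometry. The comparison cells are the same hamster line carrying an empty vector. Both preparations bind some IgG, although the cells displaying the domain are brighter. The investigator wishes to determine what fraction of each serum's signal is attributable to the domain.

A comparison cell is a sound baseline only if it lacks the antigen of interest. This condition can fail in infected erythrocytes, where a var promoter knock-down appears to leave some PfEMP1 exposed. Direct subtraction then undercounts PfEMP1 binding, and low-dose trypsin or an SBP1 knockout is used to find a truer floor.

Hamster cells carrying an empty vector have no var sequence and cannot make any PfEMP1. Their staining represents binding to the host cell, so ordinary subtraction is appropriate. Protease treatment could remove host proteins that properly belong in the baseline.

Grow and harvest both preparations identically, and stain them in parallel at the same serum dilution. Gate on live single cells. From each geometric mean, subtract the value obtained with secondary antibody alone. If D is the corrected signal on domain-bearing cells and E is that on empty-vector cells, the domain-specific fraction is (D − E)/D, and the host-cell fraction is E/D. Include malaria-naive sera to establish how large a difference arises without exposure, and interpret the result for the displayed domain only.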